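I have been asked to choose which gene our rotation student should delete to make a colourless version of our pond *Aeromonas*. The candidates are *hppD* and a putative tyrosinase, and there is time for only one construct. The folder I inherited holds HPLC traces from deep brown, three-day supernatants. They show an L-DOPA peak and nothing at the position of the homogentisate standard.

My choice depends on the precursor, and these traces cannot settle that. Free homogentisate can all but vanish while colour is still building, and even unpigmented *Aeromonas* can contain L-DOPA. Before ordering primers, I will regrow the strain and sample at the first visible browning, with flanking samples no more than 12 h apart, since the peak's timing is known from few strains. I will clear, acidify and freeze each sample immediately. If spiking confirms homogentisate around the onset, *hppD* becomes our target.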